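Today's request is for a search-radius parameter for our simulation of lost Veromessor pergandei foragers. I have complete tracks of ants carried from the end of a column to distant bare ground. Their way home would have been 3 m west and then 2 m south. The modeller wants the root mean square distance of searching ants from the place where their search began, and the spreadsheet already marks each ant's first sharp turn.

The radius depends on where I say search starts, and those marks may be premature. After a dogleg, a displaced forager can swing onto the second leg with no trail odour or known landmarks. Counting that run as search would misplace my origin and probably inflate the radius.

So I will divide the paths wherever a turn exceeds 60° and holds for 20 cm, and take each segment's heading from its own beginning. For each segment in order, I will calculate Rayleigh's Z = nr² from the ant count n and mean resultant length r.

If second segments cluster and their 95% confidence interval includes south, I will treat them as route following, after also checking the directions to the fictive nest and release point. Westward runs of only 1.2–2.4 m would not change that reading, because the switch often comes early.

I will calculate the radius from where headings become scattered. Few colonies have been examined for this behaviour, and sparse data can conceal direction, so I will send the modeller the heading plots too.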